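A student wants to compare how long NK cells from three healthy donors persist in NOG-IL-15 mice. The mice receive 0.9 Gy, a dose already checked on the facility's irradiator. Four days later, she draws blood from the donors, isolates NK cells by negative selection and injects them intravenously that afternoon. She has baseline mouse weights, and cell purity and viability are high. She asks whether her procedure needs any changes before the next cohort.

**1. When does NK cell preparation put these mice at risk of early weight loss?**

The risk arises when cells go straight from feeder and cytokine expansion into irradiated mice expressing human IL-15. They arrive activated, and some donors cause marked losses within 24–48 hours. Washing such cells and withholding all cytokines for the last two to four days can prevent this. Results differ between laboratories, so anyone adopting that step should pilot it.

**2. Does this student need that step?**

No. Her cells are injected on the day of isolation and never encounter feeders or added cytokines. They have no culture-induced activation to recover from, and holding them without cytokines would only cost her viable cells.

**3. How should she proceed?**

She should inject as planned, giving equal viable cell numbers from each donor. She should weigh the mice before irradiation, at injection and daily afterwards, as routine care. Weekly counts of human CD45-positive, CD56-positive cells in blood will then show how long each donor's cells persist.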